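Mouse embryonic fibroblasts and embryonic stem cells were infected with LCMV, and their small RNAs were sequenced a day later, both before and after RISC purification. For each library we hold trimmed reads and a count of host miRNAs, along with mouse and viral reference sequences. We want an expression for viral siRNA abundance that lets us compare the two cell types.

Begin with how the reads arise. Dicer cuts double-stranded viral RNA into products near 22 nt on both strands, and its likely products concentrate at segment ends. A second source, probably viral mRNA 5′ ends, contributes abundant RNAs made of one non-templated G and 19 terminal nucleotides. These appear largely Dicer-independent, and one more nucleotide takes them to 21 nt.

The viral count at 21–23 nt is therefore W = U + F, where F counts terminal reads with the extra G and U counts the rest. RISC purification retains both terms. Masking the termini removes F but also an important part of U. We must instead distinguish them by position and extra base together.

That requirement determines the alignment. An overhanging G can be rejected or scored as a mismatch in end-to-end mode, so map 18–32-nt reads locally against host plus complete viral segments. In STAR, specify at least 16 matches, a mismatch fraction no greater than 0.1, no splicing, and zero for both length-scaled thresholds. Similar termini produce multimappers, which must be retained and counted once.

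Clipping shortens the alignment, so read length equals aligned length plus clipped bases, with up to three accepted. Tabulate abundant reads by position, strand, length and extra bases. Assign 21–23-nt reads to F when they start at either end of either segment with the added G. Reverse complementation makes this a trailing C in reverse-strand records, and a reference already containing it makes it a match.

With M host miRNA reads, the estimate is 1,000,000 × U ÷ M, summed over strands. Because F may contain true siRNAs and its contribution is not established, also calculate 1,000,000 × W ÷ M.

Finally, successive Dicer cuts predict phasing. Tally each strand's 5′ positions modulo 22, segment-wide and within the terminal 100 nt, checking that one sequence does not explain the result. Compare Dicer-deficient material where available. Without a peak near 22 nt on both strands, U represents only candidate siRNA-sized reads.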